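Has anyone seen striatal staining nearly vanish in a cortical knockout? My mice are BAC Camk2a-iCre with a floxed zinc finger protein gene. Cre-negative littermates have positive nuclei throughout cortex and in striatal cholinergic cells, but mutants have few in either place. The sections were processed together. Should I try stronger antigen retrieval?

This is probably real deletion. Beyond projection neurons, that driver hits roughly 80% of striatal cholinergic interneurons, so an efficiently excised gene concentrated there should lose about 80–90% of its positive nuclei. Retrieval cannot restore them.

Co-stain for choline acetyltransferase (ChAT). Measure f, the cholinergic fraction of protein-positive control cells, and r, the labeled fraction of ChAT cells in a Cre reporter cross. Approximately 1 − f × r should remain. Supporting data are limited, so check r yourself. Finally, compare ChAT density between genotypes. If it is unchanged, the interneurons survived.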